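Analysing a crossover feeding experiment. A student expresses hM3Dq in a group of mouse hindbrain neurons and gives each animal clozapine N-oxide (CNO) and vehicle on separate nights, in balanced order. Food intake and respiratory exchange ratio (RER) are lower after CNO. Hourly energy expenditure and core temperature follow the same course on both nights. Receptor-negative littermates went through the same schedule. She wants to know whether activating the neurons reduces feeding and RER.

Strong activation, as can occur with 1 mg/kg CNO, sometimes makes mice torpid, which lowers both measures nonspecifically. That calls for reducing the dose until expenditure and temperature are spared. Here both already match vehicle hour by hour, so her dose is suitable and the ordinary analysis applies.

She should subtract each mouse's vehicle value from its CNO value, compare these differences between receptor-positive and receptor-negative mice, and report the effects with confidence intervals. If the falls exceed those in controls, she can conclude that activation reduces feeding and RER.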